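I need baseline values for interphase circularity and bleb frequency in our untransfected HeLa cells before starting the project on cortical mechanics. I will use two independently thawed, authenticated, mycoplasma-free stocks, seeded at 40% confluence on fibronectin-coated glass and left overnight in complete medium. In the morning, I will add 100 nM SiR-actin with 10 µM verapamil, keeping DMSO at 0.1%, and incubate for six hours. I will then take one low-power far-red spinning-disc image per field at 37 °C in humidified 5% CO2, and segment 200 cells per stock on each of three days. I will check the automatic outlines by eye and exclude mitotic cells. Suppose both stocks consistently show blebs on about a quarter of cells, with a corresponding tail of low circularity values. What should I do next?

A quarter of cells blebbing seems high to me for interphase HeLa cells spread overnight on fibronectin. Two authenticated, clean stocks make contamination or a bad thaw unlikely. Mitotic cells are excluded, temperature and CO2 are controlled, and one low-power far-red exposure leaves little opportunity for light damage. Since I will check the outlines by eye, I also doubt that segmentation errors could supply so many blebs. The circularity tail adds little independent support, though, because blebs themselves lengthen the perimeter.

What both stocks share is six hours in SiR-actin and verapamil, and I will never have seen a cell without them. SiR-actin is derived from jasplakinolide and can stabilise actin filaments. A dose of 100 nM is usually considered gentle, but verapamil inhibits its efflux, so the concentration in the medium may understate the exposure inside. Verapamil also blocks calcium channels and could have effects of its own. DMSO at 0.1% worries me much less.

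Blebs form where the membrane detaches from the cortex or the cortex ruptures, so altered actin turnover could change exactly what I am measuring. It would do so in both stocks on all three days, and I would record a drug response as my baseline. Later treatments would then be judged against an already disturbed cortex. The stain could also make me undercount, because a newly expanding bleb contains little filamentous actin. I cannot confidently predict even the direction of the net error.

Some HeLa cultures do bleb spontaneously, so I suspect the labelling without being sure of it. Transmitted light can settle this cheaply, as it shows blebs without any probe.

Before adopting these values, I will image both stocks by differential interference contrast, before and six hours after adding either the full labelling mixture or DMSO alone, and score the images blind. If blebbing and circularity match between treatments, I will keep the stain. If they diverge, my baseline will come from unlabelled cells.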